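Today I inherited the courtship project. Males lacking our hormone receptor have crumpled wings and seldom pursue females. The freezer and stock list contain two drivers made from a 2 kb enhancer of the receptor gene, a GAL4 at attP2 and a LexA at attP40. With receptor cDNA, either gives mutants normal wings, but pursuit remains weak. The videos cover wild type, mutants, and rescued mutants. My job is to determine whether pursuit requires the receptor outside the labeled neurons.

The same 2 kb of the receptor locus is present in every failed rescue, and nobody has filmed males carrying just a driver. That fragment could depress pursuit on its own while leaving wings alone. Two activators at two sites would then simply repeat one artifact.

My first crosses will put each driver, without cDNA, into receptor-normal males at the rescue dosage. I'll score pursuit and wings against matched males with no driver. If both lines court poorly, I'll test another enhancer in the same vector and site, and stop treating the weak rescue as evidence about location.

Next I need a sparse driver from an unrelated gene, with verified overlap and normal courtship by itself. I'll use it for rescue with the same cDNA and for knockdown, keeping the 2 kb constructs out. Restored pursuit and a matching knockdown defect would implicate its cells, whose receptor expression I'd then check.

I don't know how often fragments do this. If the original drivers prove harmless, I'll turn to missing cells, timing, dose, isoform, and background.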